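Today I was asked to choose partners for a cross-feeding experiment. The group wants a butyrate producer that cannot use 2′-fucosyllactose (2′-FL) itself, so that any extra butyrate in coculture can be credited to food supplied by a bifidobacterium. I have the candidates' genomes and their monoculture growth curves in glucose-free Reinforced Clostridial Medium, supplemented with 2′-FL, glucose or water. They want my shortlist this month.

Most people would pick whichever candidate grows on glucose but not on 2′-FL. However, this broth can hide consumption in at least one clostridial species, so I could mistake direct feeding for cross-feeding.

I will retest each candidate alone in yeast-Casitone and our coculture medium, assaying residual 2′-FL. Any that removes it while growing or fermenting beyond its water control is out. If an apparent non-user carries GH95 fucosidase, I will check for predicted secretion and a fucosyllactose transporter. Either justifies trying more media, whereas an internal enzyme without an importer does not.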